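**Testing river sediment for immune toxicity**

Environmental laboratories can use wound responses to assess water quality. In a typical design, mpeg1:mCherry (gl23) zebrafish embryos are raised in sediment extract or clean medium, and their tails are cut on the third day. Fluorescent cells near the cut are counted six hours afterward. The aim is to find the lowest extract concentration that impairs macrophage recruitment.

This assay needs a second reporter, because some of the cells that glow red in gl23 are neutrophils. They can account for around a quarter of red wound cells. A pollutant acting solely on neutrophils could therefore be classified as harmful to macrophages.

Breed the test larvae by crossing gl23 to mpx:GFP (i114), and keep those with both transgenes. Collect two-color stacks spanning the tail's thickness, with single-color siblings as threshold and bleed-through controls. Score each slice between the caudal vascular loop and the cut.

Cells filled evenly with both colors (D) join the green-only cells (G) as neutrophils. The remaining red cells (R), including any that merely contain green particles, are macrophages. Plot separate concentration curves for R and G + D. If D falls while R holds steady, the loss of red cells reflects an effect on neutrophils.

Calculate D/(R + G + D) at every concentration. The expected overlap has little independent confirmation, and exposure may change it, so a standard deduction would be unreliable.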